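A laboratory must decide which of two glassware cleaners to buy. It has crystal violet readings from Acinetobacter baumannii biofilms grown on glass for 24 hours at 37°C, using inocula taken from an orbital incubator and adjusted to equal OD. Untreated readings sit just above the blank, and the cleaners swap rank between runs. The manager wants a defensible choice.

The ranking rests on fractional removal, R = 1 − T/U, where T and U are blank-corrected treated and untreated signals. An error e in T shifts R by e/U, so a small U makes rankings unstable. U reflects attached biomass, which depends on both the number of cells added and how they were grown. Matching OD controls only the number. Because unshaken starters yield much more biofilm, the remedy follows: grow starters motionless for about 24 hours at 37°C, dilute directly to OD600 0.05, confirm that U rises, and retest both cleaners using those same cultures.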